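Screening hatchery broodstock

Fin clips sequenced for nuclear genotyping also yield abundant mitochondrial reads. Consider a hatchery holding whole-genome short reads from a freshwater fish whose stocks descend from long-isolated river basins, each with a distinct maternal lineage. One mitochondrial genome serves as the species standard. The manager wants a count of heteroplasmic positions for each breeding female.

Each female should be scored against a mitochondrial genome from her own lineage. When one standard serves for all, fish from distant lineages tend to show extra mixed and missing positions. Deep sequencing, mapping quality above 30 and a 15% minor allele requirement can all leave this inflation in place. Low average divergence is no assurance either, since differences may be concentrated in short stretches.

Treat the standard alignment as a sorting step, and identify lineages from a coding-region tree without rejecting high-count fish. Select an intact, complete reference near each lineage's root. Realign under uniform settings, and take all counts and quality decisions from the matched alignments.

The size of the effect is not well established across species or pipelines, and it may shrink when nuclear sequence is included in the reference. To measure it, align every fish to the other lineages' references as well, and compare counts within each lineage by a rank test. Calls that persist remain provisional, because nuclear copies and contamination also produce mixed positions.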